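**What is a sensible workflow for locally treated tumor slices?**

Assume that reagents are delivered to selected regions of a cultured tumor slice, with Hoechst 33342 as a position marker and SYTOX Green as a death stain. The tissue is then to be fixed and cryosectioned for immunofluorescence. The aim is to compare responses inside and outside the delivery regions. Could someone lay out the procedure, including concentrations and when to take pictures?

A fixed tumor cryosection keeps its live-applied Hoechst pattern while it is dry. Once it is hydrated, Hoechst and SYTOX Green spread to all nuclei, despite earlier washes, overnight fixation and sucrose. Staining first and imaging everything afterward therefore erases both the delivery map and the record of which cells died.

Work in this order, and treat step 4 as essential:

1. Supply 16 µM Hoechst at the delivery sites for the closing 2 hours of treatment. It diffuses laterally in live tissue, around half a millimeter over 48 hours, so some stray signal can predate sectioning.
2. Give the slice 1 hour in 0.5 µM SYTOX Green, rinse, and image its labeled surface intact. Quantify death from this picture, as dry sections aren't established as reliable for those counts.
3. Fix the slice, cryoprotect it and collect consecutive 14 µm sections crossing the treated regions.
4. **Image the slides before adding any buffer or mounting medium.** Get the tissue boundary as well as the Hoechst bands.
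5. Run your immunostain on the same section or the next one.
6. Superimpose the images by the shape of the tissue, never by the response under study. The dry band centers give the delivery positions. This works in practice, but how accurately it aligns them is an open question.

If you hope to drop step 4, test a spare section first. Photograph it dry, after wetting and after the entire staining procedure, keeping the settings constant and leaving out nuclear counterstains. Compare it with a neighboring section kept dry. If only the wetted one blurs or fades, you need the dry image, although the test won't tell you why the dye changed. If the pattern persists, you can image everything together, provided you omit DAPI, which masks Hoechst. If there is no pattern even when dry, troubleshoot delivery and processing.

Unless your preparation passes that test, take the slides from cryostat to microscope before you stain them.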